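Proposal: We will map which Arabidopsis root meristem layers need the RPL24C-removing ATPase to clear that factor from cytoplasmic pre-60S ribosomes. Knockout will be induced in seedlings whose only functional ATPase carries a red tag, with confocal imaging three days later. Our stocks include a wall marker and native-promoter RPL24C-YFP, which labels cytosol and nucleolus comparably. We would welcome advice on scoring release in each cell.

Review: Patchy knockout is the obvious objection, but loss of the red tag will identify the affected cells.

My concern is that the reporter nearest to hand gives one signal for two states of a protein. When only one state accumulates, the other can dilute or outweigh it. Neurons offer an example: kinase activation at the membrane can be almost invisible in a whole-cell extract, probably because kinase elsewhere is unaffected. Your cytosolic YFP would combine RPL24C stuck on particles with free RPL24C, and you could label blocked layers as independent of the ATPase.

In fact, cytosolic RPL24C-YFP decreases in these meristems when release fails, although yeast and human work predicts an increase. The cause has not been established. Please cross in N-terminally tagged YFP-NOG1-1 instead. It is normally nucleolar, and the order inferred from yeast has it leaving particles only after RPL24C. Verify a low cytosolic baseline in every layer, keep imaging settings identical, and score background-subtracted cytosolic gain in cells lacking red signal. Set the threshold from variation among control roots. Finally, confirm the nature of the defect by mass spectrometry of cytosolic 60S fractions from day-six callus, where RPL24C, NOG1-1 and BUD20 should be enriched.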